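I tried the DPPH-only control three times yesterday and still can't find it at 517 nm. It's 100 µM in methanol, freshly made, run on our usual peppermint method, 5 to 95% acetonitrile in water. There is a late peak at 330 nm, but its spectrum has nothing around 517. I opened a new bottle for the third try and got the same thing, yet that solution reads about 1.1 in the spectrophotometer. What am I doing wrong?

Your DPPH is most likely too dilute to survive that gradient. A water-rich start converts the radical to its reduced form, DPPH-H, and can easily consume all of a 100 µM injection. Your late 330 nm peak without the visible band fits DPPH-H, and an absorbance of 1.1 shows the reagent is fine.

Leave out any acid, which promotes the loss, and inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM with your usual gradient and injection volume. Plot the area ratio of radical (517 nm) to DPPH-H (330 nm) and work where it has levelled off, checking that the detector isn't saturated. About 2.5 mM is a reasonable first choice for 20 µL injections, but the threshold depends on the system. Scale up your extract to match.

If you only need the DPPH peak, isocratic 80:20 methanol and water loses much less. Use 1 mL/min for a 4.6 mm column, injecting 20 µL and allowing 30 minutes initially.

If the peak is still missing, the radical may not have eluted before the gradient resets, so extend the final hold. Also turn off reference wavelength correction and check that the visible lamp, if fitted, is on.

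Then replace the column with a union and inject the control in plain methanol at about 0.2 mL/min. A band at 517 nm clears the detector and points to the column or mobile phase. If it is missing, check that the solution in the vial is still purple, then fill the flow cell directly with it. A signal now implicates the injector or tubing, while none implicates the detector.

Peppermint residues and active metal surfaces can also consume DPPH. Clean the needle and loop, remove the old guard, and use a C18 that has never seen plant extracts. If you must use the peppermint column, wash it with 20 column volumes each of 50% methanol, methanol and isopropanol, slowing the flow for the last.

To confirm the 330 nm peak, inject some 100 µM control bleached with a little ascorbic acid. The same retention and similar area mean your control was already being fully reduced. If repeated control injections never give a stable 517 nm peak, measure inhibition in the spectrophotometer with extract blanks.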